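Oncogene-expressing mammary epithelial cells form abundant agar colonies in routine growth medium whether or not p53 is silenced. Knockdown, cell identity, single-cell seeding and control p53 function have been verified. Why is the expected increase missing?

Most likely, the growth medium is masking the effect. Continuous EGF, insulin and hydrocortisone can let controls form abundant colonies, probably by removing the stress that engages p53.

Test this by plating both lines with continuous or delayed supplements, including cells without the oncogene. For the delay, wash the cells and omit all three from both agar layers and the overlay for three days, with the oncogene active, then feed with complete medium. If control colonies fall away while knockdown colonies persist, you have your explanation. Three days is a starting point for cells with TERT, small T and inducible RAS, and may not suit other models. If controls stay high, withhold for longer or reduce serum or pituitary extract. If both fail, shorten withdrawal or add EGF back at 0.1 to 1 ng/mL. Confirm the chosen condition in independent experiments, and report the withdrawal, since colonies may also reflect stress tolerance.

Next, oncogene expression may be high enough to saturate the assay, in which case use weaker induction or a lower-expressing pool. Crowding or late scoring can also hide a difference, so include 2,000 and 10,000 cells per well in six-well plates, and measure colony diameter as well as number weekly.

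If the lines still match when growth is well below maximum, p53 may simply not restrain anchorage-independent growth with this oncogene. Survival on poly-HEMA or luminal clearing in Matrigel may then be more informative.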